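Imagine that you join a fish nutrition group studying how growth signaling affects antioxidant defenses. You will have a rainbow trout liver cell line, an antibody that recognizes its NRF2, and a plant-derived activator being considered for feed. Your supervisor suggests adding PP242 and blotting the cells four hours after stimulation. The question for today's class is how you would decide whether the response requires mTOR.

Start with a warning from human cells. In HEK293T at normal oxygen, PP242 keeps NRF2 from accumulating in response to a drug. Torin1 does not, and neither does rapamycin or taking away serum and amino acids. Had you picked up only the first bottle, you would think mTOR was essential. Even in those cells, results vary from lab to lab, and whether trout cells behave this way is something you must check.

So lay out five treatments together: vehicle, PP242, Torin1, rapamycin, and serum and amino acid deprivation. Use your usual PP242 dose. Conventional starting points are 250 nM for Torin1 and 20–100 nM for rapamycin, which you may need to adjust for fish cells. Run each with and without four hours of activator, keep oxygen steady, and repeat with independent cultures.

If you remember one of those treatments, make it Torin1. It inhibits the active site, as PP242 does. A response that survives rapamycin or starvation might just reflect incomplete inhibition.

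Now blot NRF2 and a loading control. Normalize, subtract the unstimulated value from the stimulated one, and compare that difference with vehicle. Also blot phospho-S6K1 and phospho-4E-BP1 for mTORC1, and phospho-AKT at the equivalent of Ser473 for mTORC2, using antibodies that work in trout. Losing those bands tells you that mTOR was inhibited. It does not tell you why NRF2 changed.

Then titrate both active-site inhibitors until Torin1 does at least as well as PP242 on every marker. Take Torin1 severalfold beyond the dose that clears the lanes, since activity can persist below detection. You do this because PP242, although it probably has another target, might simply shut down mTORC1 more fully.

Finally, make your call. When only PP242 stops induction, report a likely off-target effect. When neither stops it and the markers are almost gone, report no detectable mTOR requirement under your conditions. When both stop it as the markers drop, treat mTOR as plausible and move on to a genetic test.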